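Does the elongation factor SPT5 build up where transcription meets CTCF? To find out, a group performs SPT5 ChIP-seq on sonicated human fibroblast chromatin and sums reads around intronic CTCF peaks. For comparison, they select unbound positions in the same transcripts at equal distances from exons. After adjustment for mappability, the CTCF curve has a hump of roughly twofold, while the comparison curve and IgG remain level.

Consider how a read arises. A fragment must first be released from chromatin, with yield a, then be captured, with efficiency e, and finally be sequenced, with library scale k. Expected ChIP counts are C = k × a × e. Input skips capture, giving I = m × a, where m is its own scale.

Comparing test sites (t) with controls (c) gives Ct/Cc = (a_t/a_c) × (e_t/e_c). The yield term alone can reach two or three at CTCF sites. Level controls say nothing about a_t, sparse IgG measures it poorly, and mappability adjustment leaves it untouched.

Identically prepared input measures that term directly as It/Ic. Therefore,

R = (Ct/It)/(Cc/Ic) = e_t/e_c.

The group should profile input at both site classes and test R = 1 in each bin, using Fisher's exact test on [[Ct, It], [Cc, Ic]].

The algebra also exposes two limits. Losses peculiar to input inflate R, so they must check for an input dip. Moreover, e includes nonspecific capture, notably at active promoters and highly transcribed genes. Even R above one therefore needs an independent occupancy assay, since SPT5 is essential and a simple knockout is impractical.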